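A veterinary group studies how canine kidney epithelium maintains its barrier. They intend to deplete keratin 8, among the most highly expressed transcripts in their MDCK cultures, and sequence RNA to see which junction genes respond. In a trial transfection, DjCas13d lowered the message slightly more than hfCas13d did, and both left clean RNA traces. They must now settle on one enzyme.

Question 1. What should they do first?

Answer. They should choose by target abundance, which here means hfCas13d. It usually gives comparable knockdown with far fewer expression changes.

Question 2. Why not trust the clean traces?

Answer. Plentiful targets activate more bystander cutting, and DjCas13d can disturb hundreds of genes while rRNA looks normal.

Question 3. Will this hold in dog cells?

Answer. That is uncertain, and labs report mixed results. They should measure an untargeted fluorescent reporter with each enzyme at 24 to 48 hours. A targeting to non-targeting ratio consistently below one suggests collateral cleavage.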